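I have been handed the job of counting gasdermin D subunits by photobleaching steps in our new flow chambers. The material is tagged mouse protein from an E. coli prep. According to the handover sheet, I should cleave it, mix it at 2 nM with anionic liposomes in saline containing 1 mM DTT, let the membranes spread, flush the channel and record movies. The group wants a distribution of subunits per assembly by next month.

I can only bleach what survives the flush, and that DTT may leave little bound at 2 nM. Step counts would never reveal the missing protein. I'll drop the reductant, desalt both protein and caspase, and tally first-frame spots per area before scoring traces. Labs disagree about this sensitivity, so one channel gets the DTT recipe as my check. Nor should I assume the cysteines need protecting, since E. coli material can already be S-acylated. I'll block free thiols, then compare thiol capture with and without hydroxylamine on a blot.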